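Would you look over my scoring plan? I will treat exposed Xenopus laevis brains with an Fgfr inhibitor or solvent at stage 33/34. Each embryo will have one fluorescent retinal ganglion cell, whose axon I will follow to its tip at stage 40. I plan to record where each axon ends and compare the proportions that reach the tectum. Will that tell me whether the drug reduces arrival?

Scoring arrival is the usual approach, and its weakness appears in bulk-filled tracts, where axons that reach the tectum can earn the brain a pass while many others sit at the turn. In those preparations, you would also divide the greatest width beyond the turn by the width at it and compare with controls.

You, however, are following individual axons to their tips. An axon that stops at the turn enters your data as a failure to arrive, and no successful neighbor can conceal it. A width ratio would be unsuitable for such sparse labeling anyway.

Define the tectal boundary on controls, code the images, and score each axon without knowing its treatment. Keep the tip positions, so that you can distinguish axons ending along the normal route from those that go astray. Compare the proportions arriving and give a confidence interval for the difference. Describe the result as arrival by stage 40, since slower axons could get there later.

Go ahead with per-axon arrival scoring as you planned.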